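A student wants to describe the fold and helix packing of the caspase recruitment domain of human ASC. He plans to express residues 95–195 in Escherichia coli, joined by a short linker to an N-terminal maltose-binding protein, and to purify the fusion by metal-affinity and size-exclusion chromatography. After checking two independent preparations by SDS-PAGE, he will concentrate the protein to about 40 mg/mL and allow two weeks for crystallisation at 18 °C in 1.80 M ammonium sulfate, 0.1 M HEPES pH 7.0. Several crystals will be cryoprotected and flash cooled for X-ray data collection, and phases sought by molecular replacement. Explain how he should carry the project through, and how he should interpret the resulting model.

The first thing to weigh is what MBP does besides keeping his protein soluble. It could distort the CARD, but changing the helix packing would mean overcoming a compact, independently folding hydrophobic core. Fusion and lattice contacts usually move only termini, loops and surface side chains, and his construct begins with part of ASC's flexible interdomain linker, which provides slack. A misleading fold is unlikely.

MBP also hinders the CARD's natural self-assembly, which is useful here. At 40 mg/mL some filaments could still form, so he should take the monodisperse size-exclusion peak and recheck it after concentration. The ammonium sulfate will screen the charged contacts that help drive assembly, but should preserve the core, as should neutral HEPES. These effects limit conclusions about oligomers much more than conclusions about folding.

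He can proceed as planned, ensuring that the construct has a His tag for metal affinity and including maltose to keep MBP in one conformation. He should cryoprotect briefly in mother liquor with roughly 20–25% glycerol, maintaining the salt so that crystals do not dissolve. He can then phase using maltose-bound MBP, build the CARD into the remaining density, and check it with omit maps, R-free and geometry.

He should expect a death-domain-type bundle of about six antiparallel helices around a hydrophobic core, possibly with disordered linker residues. Where density is clear, he can report this as the ASC CARD's fold and helix packing. Its orientation relative to MBP and its lattice contacts should not be taken as evidence of inflammasome architecture.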